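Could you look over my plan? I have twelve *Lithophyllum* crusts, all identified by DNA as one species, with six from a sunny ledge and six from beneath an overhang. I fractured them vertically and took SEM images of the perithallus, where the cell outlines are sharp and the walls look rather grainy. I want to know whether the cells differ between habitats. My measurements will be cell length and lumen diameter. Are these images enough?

Yes, measure the perithallus as planned. Grainy walls would be a concern if you were scoring primary crystallite shape to assign a clade. Those crystallites often look granular in the perithallus even when the specimen has rhomboidal plates, so they are better scored in the hypothallus, either at the base or over a buried conceptacle. Labs have had mixed results with that preference, so check it in sequenced material if you ever add the trait. Your variables are cell dimensions, which do not depend on recognizing crystallite shape.

1. Choose filaments split along their length, since oblique breaks distort dimensions.
2. Sample a comparable depth in every crust, away from conceptacles and wounds.
3. Measure length between successive cross walls, and lumen diameter at the widest point, using the calibrated image scale.
4. Repeat across several filaments and calculate a mean for each crust.
5. Compare habitats with crusts as the replicates.

Your sharp outlines provide what these measurements need, so there is no reason to image another tissue.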